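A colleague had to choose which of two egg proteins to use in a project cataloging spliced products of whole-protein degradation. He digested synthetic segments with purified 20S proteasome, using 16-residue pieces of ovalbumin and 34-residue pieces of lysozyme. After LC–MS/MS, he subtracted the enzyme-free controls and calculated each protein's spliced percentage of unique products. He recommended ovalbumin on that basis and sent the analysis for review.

The recommendation may simply reflect segment length. Although shorter segments offer fewer pairings, proportionally more of their products retain an original end. About half of such products are spliced, against roughly one in eight internal products, and these artificial ends are absent from intact proteins.

He should first search undigested segments for faulty precursors and discard products sharing their junctions, because digested synthesis impurities slip past enzyme-free controls. He should then score terminal and internal products separately, rank the proteins provisionally on the internal fraction, and confirm decisive products using independently synthesized segments.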